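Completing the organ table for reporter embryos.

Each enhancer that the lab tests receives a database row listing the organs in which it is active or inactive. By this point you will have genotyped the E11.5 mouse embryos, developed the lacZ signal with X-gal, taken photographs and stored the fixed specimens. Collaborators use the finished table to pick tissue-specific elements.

These scores come from external views, which can miss liver staining, probably because the liver is naturally coloured and directly beneath the heart.

1. Enter uncut liver negatives as "not detected in whole mount", since even clear-looking embryos can mislead.
2. Section before entering "inactive". Take heart-positive or liver-accessible enhancers first, as misses are most plausible there.
3. Embed through graded ethanol and paraffin:alcohol mixtures. Forbid xylene, which can dissolve the stain.
4. Seek blue inside liver cells on at least two sections, against a nontransgenic control, to exclude debris and background.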